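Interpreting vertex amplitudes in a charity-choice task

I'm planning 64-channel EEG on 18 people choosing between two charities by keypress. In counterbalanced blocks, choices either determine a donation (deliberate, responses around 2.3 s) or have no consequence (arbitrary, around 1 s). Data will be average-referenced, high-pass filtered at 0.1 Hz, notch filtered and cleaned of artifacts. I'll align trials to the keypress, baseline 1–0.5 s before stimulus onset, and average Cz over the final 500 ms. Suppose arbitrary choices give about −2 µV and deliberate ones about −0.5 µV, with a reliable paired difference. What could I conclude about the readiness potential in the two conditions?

Your filter is worth putting numbers on, because a slower buildup loses more to a high-pass. A 0.1 Hz cutoff corresponds to a time constant of about 1.6 s for a simple causal filter. Suppose both conditions ramp from stimulus onset to the same amplitude. At the middle of your measurement window, they have been building for about 0.75 s and 2.05 s, and would retain roughly 80% and 55% of their size. If arbitrary choices read −2 µV, deliberate ones would then read about −1.4 µV. Reaching −0.5 µV requires a fourfold difference in retention, well beyond this estimate. A typical zero-phase filter distorts the shape differently but is also unlikely to produce that, and the late, steep part of the readiness potential passes well in either case.

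The other consideration is what else reaches Cz. Your window falls about 0.5–1 s after the stimulus in arbitrary trials and 1.8–2.3 s after it in deliberate ones. Early visual responses are largely over by then, and a lingering P3 would make the arbitrary trials more positive, working against your result. A sustained decision-related positivity in deliberate trials could contribute, but it would need to supply an extra 1.5 µV at Cz to explain everything. That is a possible size, so it limits claims about the source. Your 64 channels let you see whether the difference is centred frontocentrally, as expected for a readiness potential, or parietally.

You could conclude that the premovement vertex negativity, the conventional measure of the readiness potential, is clearly present for arbitrary choices and markedly smaller for deliberate ones, by about 1.5 µV. Filtering is unlikely to have created that difference. It would not show that the potential is absent in deliberate choices, or that motor preparation itself is weaker.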